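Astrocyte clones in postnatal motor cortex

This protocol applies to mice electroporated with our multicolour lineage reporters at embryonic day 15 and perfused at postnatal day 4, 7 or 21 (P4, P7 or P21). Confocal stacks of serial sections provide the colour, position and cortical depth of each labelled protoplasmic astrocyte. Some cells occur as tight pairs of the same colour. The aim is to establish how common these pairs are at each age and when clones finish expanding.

Take all statements about proliferation from EdU or Ki67. Tight pairs, called doublets, contain about 20% of labelled astrocytes at each of these ages, even though division is rare by P21. Separation slows along with division, so using doublets to date expansion would put its end far too late.

1. Assign sisters using colour combinations with a frequency below 2% and distances below 600 µm. Adjust the distance to the spread of the rarest labels, because unrelated cells can share a colour.
2. Score a doublet when sisters are closer in three dimensions than the mean nuclear diameter, about 6 µm. Keep this rule constant, because the result depends on the cutoff.
3. Calculate 100 × cells in doublets / labelled astrocytes scored for every mouse. Always include P21, since it exposes the fraction that remains once division has subsided.
4. Inject EdU either 24 or 48 hours before perfusion at both P4 and P7, and measure the spacing of EdU-positive sisters. The longer delay should give wider spacing, which shows movement. P7 should give much narrower spacing, on average under one astrocyte territory diameter, which shows slowing.
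5. Stain for Ki67 and score both the whole labelled population and the doublets. This is the key check, because it measures cycling independently of position. Some doublets will be negative even in the first week, although that does not establish their age.
6. Plot the depths of doublets beside those of EdU-positive pairs. The distributions would match if doublets were newly born. Expect doublets at all depths and EdU-positive pairs mostly in the upper layers.
7. Report doublets under spatial arrangement, so that readers do not mistake them for a division index.

The expected percentage has limited support, and stalling is inferred from fixed material. Repeat these checks for older mice, injuries, other brain regions or cells that stay motile.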